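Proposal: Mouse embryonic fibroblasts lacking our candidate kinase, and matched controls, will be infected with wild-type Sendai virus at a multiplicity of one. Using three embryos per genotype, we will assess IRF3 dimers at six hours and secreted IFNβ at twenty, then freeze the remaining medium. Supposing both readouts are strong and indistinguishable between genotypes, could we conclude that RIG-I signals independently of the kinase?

Review: The inference rests on a single agent that both activates and opposes the pathway, with only some outputs observed. In such designs, a component supplying part of the response can be lost without moving the readout.

Here the agent encodes the antagonists C and V, while NF-κB and IRF7 go unexamined. The same design would wrongly dismiss TRAF6. Antagonism may explain that case, though this is unproven, and your kinase may or may not resemble it.

Wild-type Sendai can induce abundant, equal interferon in cells missing a real contributor. You could report only that these readouts were unchanged with this virus, dose and timing. To go further, first assay the frozen medium for IL-6, confirming any deficit by NF-κB DNA binding. Then compare established C- or V-deficient strains, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, following IRF7 through non-α4 IFNα transcripts from early times. If a defect appears, restore the kinase and test rescue with the stimulus that exposed it.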